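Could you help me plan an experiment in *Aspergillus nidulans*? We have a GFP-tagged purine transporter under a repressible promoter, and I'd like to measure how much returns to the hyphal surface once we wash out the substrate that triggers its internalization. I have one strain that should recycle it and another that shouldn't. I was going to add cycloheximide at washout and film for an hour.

Test the drug before relying on it. It prevents detectable return of plasmid-expressed Fur4-GFP in starved and refed *vps37Δ* budding yeast. That may or may not extend to your fungus, but if it does, you would miss real recycling. Normal removal from the surface wouldn't exclude the problem.

Repress your promoter, then internalize the transporter in both strains. The non-recycling strain controls for leftover synthesis. At washout, divide the recycling culture, give one half your intended cycloheximide dose, and film for an hour.

If both halves recover equally, the drug is suitable for your chase, though useless as a recycling block. If only the untreated half recovers, omit it. If neither does, you have learned nothing about the drug and need another strain or different conditions.

Is repression alone certain to reveal recycling? No. It works for Fur4-GFP in that yeast mutant, but your transporter might reach the vacuole before washout, or your promoter might leak. Start with the split culture, and use cycloheximide only if both halves show the same clear recovery.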